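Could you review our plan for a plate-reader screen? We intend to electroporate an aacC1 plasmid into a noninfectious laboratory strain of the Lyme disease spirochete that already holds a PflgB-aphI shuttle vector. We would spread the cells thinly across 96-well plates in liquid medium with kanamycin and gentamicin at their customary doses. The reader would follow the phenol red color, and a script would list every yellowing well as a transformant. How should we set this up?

The detail that catches my eye is the PflgB-aphI vector already in your recipient. Noninfectious B31 carrying it has a liquid gentamicin minimum inhibitory concentration (MIC) near 80 µg/mL, about four times that of strains with unrelated markers, and grows at the customary 40. Your reader would score that growth just as it scores a transformant.

Is the cassette itself to blame? My best guess is yes, ahead of a chance change in the strain. Testing your own recipient covers both.

1. Before electroporating, prepare twofold gentamicin steps from 10 to 320 µg/mL. Test the recipient, its unmarked ancestor and an aacC1 strain.
2. In duplicate wells, mix 100 µL of double-strength drug with 100 µL of culture. A basic assay uses 20,000 cells/mL, but match the density, medium and duration of your screen.
3. Incubate at 34°C in 5% CO2 for at least four days. Scan at least five dark-field views per well, counting any motile spirochete as growth. Check for yellowing several days later.
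4. Find a dose that stops the recipient and spares the aacC1 strain. This matters most. Keep 40 µg/mL if it does both. Otherwise try at least 80 and no less than the recipient's MIC. Twice the MIC might be a helpful cushion, and B31 with aacC1 grows even at 640.
5. Select with that dose and 200 µg/mL kanamycin. Include wells of cells electroporated without DNA, and read them for the whole run.
6. If background persists, try a streptomycin marker instead, selecting at 100 µg/mL.
7. Confirm candidates by PCR, including any you have previously picked at 40.

Have the script label yellow wells as candidates, and accept its list for PCR only when the no-DNA wells show no growth.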